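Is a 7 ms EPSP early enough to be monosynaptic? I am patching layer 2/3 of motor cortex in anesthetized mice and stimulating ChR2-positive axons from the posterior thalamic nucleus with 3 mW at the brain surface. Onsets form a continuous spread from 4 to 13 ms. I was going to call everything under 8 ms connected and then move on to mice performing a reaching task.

An 8 ms line could both admit indirect responses and reject direct ones, because weak light delays direct EPSPs until the two overlap. Your 7 ms cell cannot be classified yet.

Turn up to about 20 mW, with 2 ms pulses and a spot about 400 µm across, and record fresh baselines. Next, put 1 mM tetrodotoxin (TTX) on the craniotomy. Once current injection yields no spikes, stimulate again. Direct EPSPs stay, and relayed ones go.

Don't substitute the slice protocol. Its thousandfold lower TTX dose may spare deep neurons, and its 4-aminopyridine is a convulsant you don't need in vivo at this power.

Do this for about 15 cells, then draw your line where it best separates their pre-drug latencies. Expect something near 5 ms. You can use that during reaching with no drugs, provided the lighting is identical and the groups barely overlap. If they overlap much, you still need TTX.

Also verify that glutamate antagonists abolish some surviving responses and that no local cell bodies express ChR2. Very weak connections may still be missed.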